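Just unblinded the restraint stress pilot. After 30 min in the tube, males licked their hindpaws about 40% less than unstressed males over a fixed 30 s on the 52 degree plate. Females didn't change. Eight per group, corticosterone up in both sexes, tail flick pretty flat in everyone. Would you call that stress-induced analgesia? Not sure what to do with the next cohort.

Not yet. You have reduced licking in stressed males, which could be analgesia, but they may simply have spent those 30 seconds freezing, rearing or trying to jump out. Corticosterone confirms that restraint was stressful without telling you about pain. The flat tail flick adds no support, though it doesn't exclude an effect on supraspinal responses.

If you have video, rescore it blind for latency to the first hindpaw response of any kind, plus shaking, jumping, immobility and grooming. Unchanged latency with other behaviours replacing licking suggests a change in coping. Later and fewer nocifensive responses with normal movement favour analgesia. At 52 degrees, the first lick can take up much of a 30 s window, so a delay of a few seconds could produce your whole 40%.

I also wouldn't claim a sex difference without testing the sex by stress interaction, since an effect in males and none detected in females doesn't establish one. Check that control females licked enough to show a decrease.

For the next cohort, keep both sexes and the same restraint, and test at a fixed interval, say 5 min after release. Make first hindpaw response latency the primary outcome, film from the side, and use a 45 to 60 s cutoff if your protocol allows. Expose each animal to the plate once, because learning changes the response. I'd budget about 12 to 16 per group, then check that against your pilot variance, as the interaction may need considerably more. Add Hargreaves testing and a short open field, ideally in separate animals because the effect fades quickly. If you keep tail flick, aim for a 3 to 4 s baseline, measure tail temperature, and habituate to handling, since holding the controls stresses them too.

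If latencies rise with movement intact, follow with saline versus naloxone, around 5 mg/kg ip before restraint, in stressed and unstressed animals. Blockade would support opioid involvement, while persistence would leave nonopioid analgesia possible.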